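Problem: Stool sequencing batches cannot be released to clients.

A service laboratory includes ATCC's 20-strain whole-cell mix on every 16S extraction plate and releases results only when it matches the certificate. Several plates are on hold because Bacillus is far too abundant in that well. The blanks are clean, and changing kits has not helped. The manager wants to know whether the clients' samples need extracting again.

A whole-cell mock can miss its certificate for reasons specific to the product. This one can yield about five times the stated Bacillus despite sound extraction. Before repeating client samples, extract it and another supplier's whole-cell mock in duplicate with each kit. If all kits distort ATCC's alike but recover the other within roughly threefold, report the anomaly and judge extraction on the other. Do not retune lysis to match the certificate. If both fail throughout, inspect shared steps. Evidence for this excess is thin, so check another lot or use qPCR.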